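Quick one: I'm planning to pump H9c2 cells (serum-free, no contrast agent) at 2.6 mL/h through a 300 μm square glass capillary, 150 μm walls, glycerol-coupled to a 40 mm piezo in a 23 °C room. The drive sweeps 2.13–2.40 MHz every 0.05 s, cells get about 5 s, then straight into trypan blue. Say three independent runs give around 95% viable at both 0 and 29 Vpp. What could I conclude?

My first check is the exposure. The 40 mm stretch holds 3.6 μL, which at 0.72 μL/s gives 5 s, or about a hundred sweeps. The simple half-wave resonance for 300 μm of water is near 2.5 MHz, and the glass walls can plausibly shift it into your range. Seeing cells focus would confirm that.

Next I wonder about heat, since glycerol conducts it from the piezo as well as sound, and liquid behind such thin glass equilibrates within about a second. But killing cells in 5 s would take roughly 50 °C or more, over 25 degrees above the room. More decisively, heating could only add deaths, and you would have no excess to explain. The glycerol itself stays outside and never touches the cells.

Could the handling hide damage? Serum-free medium leaves cells less protected, but it also removes protein that binds trypan blue, so staining should be reliable. The dye is toxic on standing, which would lower viability rather than flatter it. Glass and tubing may retain some cells, and completely fragmented cells would escape the count. However, hiding substantial killing would require many cells to vanish while almost none were left merely leaky. That seems unlikely in a cell-focusing field without microbubbles, and similar outlet counts would close the question.

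I would therefore conclude that about 5 s at 29 Vpp, with this sweep and flow, causes no detectable immediate loss of membrane integrity compared with pumping alone, to within the few percentage points your counts resolve. The 95% at 0 Vpp shows that the passage itself is gentle too. This supports short-term viability in this device, while leaving open whether pores formed and resealed before staining, and whether the cells later attach and grow normally.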